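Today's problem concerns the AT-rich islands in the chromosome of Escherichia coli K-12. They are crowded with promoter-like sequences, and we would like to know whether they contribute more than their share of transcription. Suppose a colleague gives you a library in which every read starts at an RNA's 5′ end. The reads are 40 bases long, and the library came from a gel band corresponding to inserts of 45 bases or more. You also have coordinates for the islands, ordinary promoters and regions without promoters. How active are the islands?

A gel band sets no firm lower limit on insert length. Even with that cut, something like half your reads could end in adapter. Align them whole and they drop out, so an island making mostly short products looks silent.

So first locate the 3′ adapter in the raw reads, clip it, and note the length that remains. Align everything. For whatever fails, try ever shorter 5′ prefixes, retiring each read at its first exact match. Call an insert short only if adapter follows it.

Now comes the step that decides your answer: compare the regions separately at each length. Divide the fraction of mapped reads of that length starting in the islands by the fraction of the genome the islands occupy. Uniform coverage gives one. Repeat for both control sets, and again with unique matches alone.

Could the islands be enriched only among short inserts? Yes, and pooling would conceal it. Be cautious about calling that abortive initiation, though. Random priming can shorten inserts, and matches under about 14 bases are unreliable, as mapping shuffled reads will show you.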